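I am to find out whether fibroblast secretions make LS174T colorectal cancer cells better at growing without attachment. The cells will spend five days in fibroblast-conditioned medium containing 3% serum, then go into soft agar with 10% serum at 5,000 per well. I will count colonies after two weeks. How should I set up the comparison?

My test is uniform, but it follows days of unusual feeding. Living things bring their recent past into an assay, because physiological states outlast their causes. Cereal leaves given one standard freezing test predict winter survival better when picked after weeks of frost than when freshly hardened.

My equivalent of that weather is the flask medium. If it lowers the baseline, I could credit the fibroblasts with creating an ability that they merely preserved.

That is a real danger, since five days in 3% serum nearly abolishes LS174T colony formation, for unknown reasons, and 10% in the agar doesn't rescue it. So I'll seed three arms together: conditioned medium at 3%, unconditioned at 3%, and unconditioned at 10%. I'll plate equal viable numbers in triplicate and read the last arm first, to see that the assay works. If conditioned cells beat only the 3% control, I'll report increased growth under low-serum conditions and claim nothing broader.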